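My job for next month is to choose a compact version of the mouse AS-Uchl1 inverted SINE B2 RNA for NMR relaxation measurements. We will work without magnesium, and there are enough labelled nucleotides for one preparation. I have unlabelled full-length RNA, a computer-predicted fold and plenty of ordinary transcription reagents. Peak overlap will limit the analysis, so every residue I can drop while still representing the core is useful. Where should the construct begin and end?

I can't treat this as cutting until something breaks. In this RNA without magnesium, losing 10 or 20 nucleotides per end creates no new imino peaks, losing 30 disrupts the core, and shortening the 3′ side further recovers native pairing. That recovered core is almost 40 nucleotides smaller than the last good symmetric fragment. Its edge is sharp: one more 3′ deletion brings non-native signals, and two almost abolish the signals of a distant hairpin. Those last residues might touch the hairpin or might just hold off a rival fold, but my plan is the same either way.

Nor can the computer choose for me, since predictions for this RNA misdraw that hairpin and add a stem that NMR doesn't detect.

First I'll collect the full-length 1D imino spectrum, my record of native base pairing. Every sample will be at the same concentration, at 298 K, in 20 mM MES, pH 6.0, 50 mM NaCl and 8% D2O. Near-neutral phosphate would cost me core signals.

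Next I'll transcribe unlabelled versions with 10, 20, 30 and 40 nucleotides gone from both sides, writing down their true ends, including anything transcription adds. I'll lay each trace over the parent's and list gains and losses. I want all the core peaks and nothing extra. A 2D imino NOESY, which lets me walk from pair to pair, will tell me whether a lost peak belongs to a deleted pair or a broken one.

Mismatching samples get a native gel to look for dimers. I'll skip annealing because it doesn't alter this RNA's spectra.

Then comes the important part. I'll carry on beyond the failures, shifting the 5′ and 3′ boundaries independently in both directions, and close in one nucleotide at a time wherever neighbours differ.

Finally, I'll superimpose the best candidate's NOESY on the full-length one. We aren't making claims about activity, so the smallest construct that agrees gets the labelled nucleotides.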